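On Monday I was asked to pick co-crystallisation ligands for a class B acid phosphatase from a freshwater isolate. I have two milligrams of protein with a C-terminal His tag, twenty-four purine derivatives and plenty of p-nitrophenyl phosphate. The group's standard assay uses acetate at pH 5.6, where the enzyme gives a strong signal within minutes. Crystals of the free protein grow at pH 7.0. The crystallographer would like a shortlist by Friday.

The quick route would be one plate in the standard buffer, but I could throw away my best ligand that way. Inhibition can be weak at the acidic optimum, or even appear as stimulation, and still be clear at pH 8. So all twenty-four go into pH 5.6, pH 8 and the crystals' pH 7.0. That matters more than any other refinement.

I will start with 15 nM enzyme, 1 mM substrate and 100 µM compound, lengthening slow incubations while checking linearity. Timed 60 µL samples go into 100 µL of 3 M NaOH so that readings at 405 nm are comparable. Each blank-corrected rate gets divided by the vehicle rate at its own pH.

Anything that reproducibly inhibits beyond control scatter stays, with its pH recorded and no averaging across conditions. Stimulation would prompt a dose series across pH and a check with tag-free protein and size exclusion, since tags can alter assembly. Reversal rests on very little evidence, so I will confirm hits in a second buffer. Inhibition will not guarantee crystals.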